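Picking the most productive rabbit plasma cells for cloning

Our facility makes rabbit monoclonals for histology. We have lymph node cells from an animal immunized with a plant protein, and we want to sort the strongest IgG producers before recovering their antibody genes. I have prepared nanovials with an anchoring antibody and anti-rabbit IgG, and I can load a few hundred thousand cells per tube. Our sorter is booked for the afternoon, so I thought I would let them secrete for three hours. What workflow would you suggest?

Add soluble anti-rabbit IgG to your chilled cells, at roughly 25 µg/mL, before they see any nanovials, and cut the secretion period to about half an hour.

Even on ice, plasma cells release some antibody into the liquid that all the nanovials share. Once caught, it stays put, and you could spend your cloning effort on cells that never made it. The soluble antibody soaks up that IgG first. Buy it unconjugated, because a biotinylated version could attach to the nanovials' streptavidin.

Leave it in for an hour of loading on ice. Then catch the nanovials on a 20 µm strainer and rinse twice with cold buffer, as leftover blocker would compete with your capture coating. Rotate them in fresh medium at 37 °C for 30 minutes, and stain cold. After three hours, middling producers could look as bright as your best ones, so extend only if a time course supports it.

This dose isn't established for rabbit cells. Try one tube without blocker, and check that blocking dims the empty nanovials while sparing the brightest occupied ones.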